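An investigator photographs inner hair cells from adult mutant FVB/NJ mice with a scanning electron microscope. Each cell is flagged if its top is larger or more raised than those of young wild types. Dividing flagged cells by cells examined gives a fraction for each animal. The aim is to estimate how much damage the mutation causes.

A scanning image arises from electrons leaving the specimen's surface, so it records contour without revealing the plate beneath. Two processes can raise that contour: pathological swelling, and the enlargement and knob that normal, well-hearing FVB/NJ mice can develop by about four months.

Let d be the damaged fraction and a the chance that an undamaged cell is flagged. If all damaged cells are flagged, the observed fraction is f = d + (1 − d)a. Hence d = (f − a)/(1 − a).

Reading f as damage assumes that a is zero. Estimate it instead from wild types matched for age, background, cochlear position and viewing angle. It must be measured locally, since evidence for the age change comes from one colony.

As a approaches one, the denominator vanishes and the count becomes uninformative. Reset the area and knob criteria from the matched controls, then resolve the remaining overlap with radial transmission sections. Aging leaves a dense, homogeneous plate, while pathology may interrupt or displace it. The interior thus supplies the distinction that contour lacks.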